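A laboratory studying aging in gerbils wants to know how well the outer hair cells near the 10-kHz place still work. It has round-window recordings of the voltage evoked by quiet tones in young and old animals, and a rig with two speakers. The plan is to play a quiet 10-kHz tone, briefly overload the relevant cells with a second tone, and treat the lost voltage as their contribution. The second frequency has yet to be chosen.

A round-window electrode adds hair cell currents as vectors, so strongly driven cells can contribute little if their phases disagree. Write the voltage at the quiet probe's frequency as

V = ∫ a(x) exp(iφ(x)) dx,

where a is the electrode-weighted amplitude and φ is the phase at place x. A suppressing tone removes a fraction s(x), concentrated near its own place. The complex difference is therefore approximately

R = V(alone) − V(both) = ∫ s(x) a(x) exp(iφ(x)) dx.

Thus the suppressor chooses the region, while the probe's phase across that region determines how much survives summation. With nearly equal frequencies, the region covers the probe's peak, where φ rotates rapidly and the integral largely cancels. With the probe an octave lower, φ is almost constant there and the terms add.

So suppress at 10 kHz, probe near 4.8 kHz, starting at 55 and 30 dB SPL respectively, and assign R to the 10-kHz place. Chinchilla expectations for a 4-kHz probe are roughly 18 dB below V for close spacing and 8 dB for wide. Those sizes may not transfer, so measure both in young gerbils first.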